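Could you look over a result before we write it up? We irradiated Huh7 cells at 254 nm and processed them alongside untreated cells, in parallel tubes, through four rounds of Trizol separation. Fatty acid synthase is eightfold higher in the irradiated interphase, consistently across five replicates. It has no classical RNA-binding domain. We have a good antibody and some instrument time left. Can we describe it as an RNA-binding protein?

An interphase collects free protein along with RNA-protein complexes, and it collects more when those complexes are plentiful. Your irradiated tubes therefore have a higher background than your controls. Further extractions or replicates won't fix this, so write "UV-enriched candidate" for now.

The essential change is to use SILAC and combine equal amounts of irradiated and untreated cells before extraction. Both labels then experience the same carryover.

Avoid methanol precipitation, which also recovers free protein. Emulsify the guanidinium-phenol suspension with chloroform, add lithium chloride in isopropanol, and alternate gentle inversion with one-minute rests at least five times. Vortex, pellet, rinse with 95% methanol, deplete DNA, and repeat.

From the irradiated (CL) and untreated (nCL) intensities, calculate bound over free as (CL − nCL)/(2 × nCL). Be skeptical below 1, or if the synthase is scarce.

Reserve undigested material for your antibody. Blot equal aliquots with and without RNase, including unirradiated material and probing for nucleolin and β-tubulin as positive and negative controls. Make your claim only if RNase increases the synthase band at its usual mass.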